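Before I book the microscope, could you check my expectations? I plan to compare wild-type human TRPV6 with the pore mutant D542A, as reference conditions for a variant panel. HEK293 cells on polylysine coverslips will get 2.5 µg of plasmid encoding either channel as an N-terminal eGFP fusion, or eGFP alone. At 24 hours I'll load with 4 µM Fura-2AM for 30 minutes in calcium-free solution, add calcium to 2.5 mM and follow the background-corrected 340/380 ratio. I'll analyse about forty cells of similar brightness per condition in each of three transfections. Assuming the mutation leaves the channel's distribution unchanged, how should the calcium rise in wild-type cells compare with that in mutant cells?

I'd expect a much bigger rise with wild type. TRPV6 is constitutively active and highly calcium selective, so it should admit calcium as soon as you add it back. D542 forms the selectivity filter, and replacing it with alanine essentially abolishes calcium permeation.

What could blur that? Half an hour without calcium may partly empty the stores, so add-back could trigger some endogenous store-operated entry. But that route is present in all three conditions, the eGFP cells will show its size, and without deliberate depletion by something like thapsigargin it should be modest beside influx through overexpressed TRPV6. I'd also wonder about eGFP contributing to the Fura-2 signal, particularly at 380 nm. That can compress the ratio somewhat, but you're matching brightness, so it is shared and won't erase a large difference. With distribution unchanged, matching brightness also gives you roughly comparable amounts of the two channels at the surface.

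So your expectation holds. Wild-type cells should show a prompt, large increase in the 340/380 ratio, reaching a peak or raised plateau that may sag as calcium-dependent inactivation develops. D542A cells should show only a small rise, close to eGFP alone, and that ordering should repeat in each of the three transfections. They make good functional and nonfunctional references for your panel, so go ahead and book the microscope.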